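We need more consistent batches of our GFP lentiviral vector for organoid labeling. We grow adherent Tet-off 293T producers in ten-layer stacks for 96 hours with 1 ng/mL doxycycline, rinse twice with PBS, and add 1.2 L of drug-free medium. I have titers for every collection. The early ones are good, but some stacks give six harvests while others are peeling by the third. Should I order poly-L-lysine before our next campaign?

The two PBS rinses stand out, because they send liquid across weakly attached cells to remove a drug that feeding will dilute anyway. If a stack retains 25 mL, your 1,200 mL refill lowers free doxycycline to about 0.02 ng/mL. Washing probably starts the loosening that you later see as peeling, and good early titers cannot tell you how many harvests it will cost.

Drop the rinses, and skip the coating, which is unlikely to help. At 96 hours, pour off the growth medium gently and at once begin a slow refill with warm, drug-free complete medium. Level the layers and incubate. Throw away the first day's supernatant and refeed, then harvest every 24 hours until cell loss becomes substantial.

Count floating cells in each collection, and score each stack as total infectious units per square centimeter, adding titer × volume across days. Expect better and more uniform totals, although the evidence is too limited to say by how much in your line. A few stacks run each way will tell you.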